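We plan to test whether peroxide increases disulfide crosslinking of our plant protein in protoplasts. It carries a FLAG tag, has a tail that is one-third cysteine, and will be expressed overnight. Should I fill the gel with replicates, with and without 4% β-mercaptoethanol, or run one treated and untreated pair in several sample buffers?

Your blot would score a subunit alike whether one bond holds it or several. When a little activity gives the full signal, large differences disappear. Badly weakened bacterial sensor kinases, for instance, can still drive a normal reporter response.

Your untreated protein probably has enough disulfides to run entirely as oligomer, so peroxide could add more and appear to do nothing in every replicate.

Take the second option, because partial reduction can expose what non-reduced lanes hide. Lyse with 100 mM N-ethylmaleimide, then try both samples at 0, 1, 4, 10 and 30% β-mercaptoethanol, heated identically. With so much cysteine, even 4% may reduce only partly. Replicate afterwards at a dose where the untreated sample shows both monomer and oligomer.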